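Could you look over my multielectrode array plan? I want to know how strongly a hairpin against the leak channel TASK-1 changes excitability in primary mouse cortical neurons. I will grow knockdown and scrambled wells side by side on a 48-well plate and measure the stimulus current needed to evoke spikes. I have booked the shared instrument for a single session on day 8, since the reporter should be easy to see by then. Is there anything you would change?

Your only session falls on day 8, and it was chosen by the reporter, which says nothing about whether the neurons' electrical properties have settled. In mouse cerebellar granule cultures, DPP6 knockdown alters resting conductance much less at 8–10 days than at two weeks. Neighbouring scrambled wells can expose an early difference, but cannot forecast its later size. Your cortical cells and hairpin might behave otherwise, so find out before committing.

Plate a pilot from one preparation. Measure stimulation thresholds at days 8–10 and again at days 14–18, using the same pulses and spike detection settings. With a patch electrode I would take about ten cells per group at each age. On your array, use several wells per group, treat the well as the replicate, and revisit the same wells.

Then ask whether the knockdown-to-scrambled gap has grown, and whether the scrambled wells have themselves shifted. If either has happened, try days 14–18 first for the main plates. Stay with day 8 only if both are stable. Book that second session now.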